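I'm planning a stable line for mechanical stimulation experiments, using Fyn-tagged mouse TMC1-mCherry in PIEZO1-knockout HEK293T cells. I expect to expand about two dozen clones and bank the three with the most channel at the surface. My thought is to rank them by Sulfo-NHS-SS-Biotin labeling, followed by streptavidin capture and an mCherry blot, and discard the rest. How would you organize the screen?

I would shortlist by microscopy and choose by plasma membrane blots. Your construct biotinylates weakly in these cells even though it reaches the surface and supports mechanosensitive currents, so your ranking could throw away good clones. Structure predictions hint that its extracellular lysines are out of the reagent's reach, though that remains conjecture.

1. Prepare cells expressing mouse TMC1-mCherry without Fyn as your retained control. Use a transient transfection of the Fyn-tagged construct as a positive reference.

2. Transfect a sample of every clone, and both controls, with the plasma membrane marker EGFP-CAAX. Collect confocal sections at identical settings, choosing cells by the green channel.

3. Subtract background and apply a consistent threshold rule. For each cell, divide the EGFP intensity in mCherry-positive pixels by total EGFP intensity to obtain the Manders coefficient. The positive reference should average roughly 0.5, and the retained control 0.01 or less.

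4. Shortlist clones that are consistently well above the retained control. Don't trust fine rankings, because the coefficient measures overlap with the marker and gives neither a channel count nor the share of TMC1 at the surface.

5. Isolate plasma membranes from the shortlist and the retained control. Blot equal loads for mCherry, a plasma membrane protein and an ER marker, so that you can compare recovery and contamination. Expect some TMC1 in the control, and judge clones by their increase over it.

6. Biotinylate the two controls side by side if you still want that assay. Use it on clones only if it clearly tells those controls apart.

7. If later conclusions will depend on actual insertion, stain an extracellular epitope on intact cells, since overlap cannot establish it.

Bank the three shortlisted clones with the strongest reproducible membrane enrichment, even if their biotin bands are faint.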